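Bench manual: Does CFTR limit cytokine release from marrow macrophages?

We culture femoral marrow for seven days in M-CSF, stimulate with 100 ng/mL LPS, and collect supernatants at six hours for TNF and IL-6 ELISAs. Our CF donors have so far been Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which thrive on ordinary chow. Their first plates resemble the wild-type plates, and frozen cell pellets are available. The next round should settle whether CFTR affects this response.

1. Switch to Cftr-null donors that lack FABP-hCFTR, with wild-type littermates as controls. The transgene meant for the intestine is also expressed in macrophages, so our present donors could look normal even if CFTR matters. Putting the transgene in the controls would still leave CFTR in both groups.

2. Collect RNA on day seven, treat it with DNase, and run separate RT-qPCR assays for human CFTR and the disrupted mouse region. Test the frozen pellets too. A mouse assay alone would pass cells that express the human gene.

3. Include wild-type macrophages and CFTR-expressing human epithelial cells to prove that each assay works. Omit reverse transcriptase from parallel reactions to reveal contaminating DNA.

4. Blot with an antibody reactive to mouse and human CFTR, since RNA does not establish protein status. Transgene-free null lysate identifies background bands.

5. Label the earlier plates "mouse Cftr absent, human CFTR probably present," and withhold conclusions until the ELISAs are repeated in verified deficient cells. Functional rescue is unproven, so the repeat could go either way.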